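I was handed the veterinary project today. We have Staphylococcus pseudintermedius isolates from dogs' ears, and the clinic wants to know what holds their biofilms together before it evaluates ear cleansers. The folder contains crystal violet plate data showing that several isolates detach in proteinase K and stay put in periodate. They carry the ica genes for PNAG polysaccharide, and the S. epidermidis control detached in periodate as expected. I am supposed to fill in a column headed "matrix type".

Ordinarily I would write "protein" for these, but that treats surviving periodate as proof that PNAG is dispensable. In S. epidermidis, biofilms that need PNAG can survive it, likely because oxidation opens the sugar rings and leaves the chain unbroken. The control does not reassure me, since one strain can detach while another resists. Nor does the protease result, since a matrix may need both polymers. And ica only tells me they might make PNAG.

What I need most is dispersin B, which cleaves PNAG directly. Until it arrives, the column will say "protein contributes; PNAG undetermined, possibly mixed".

First I'll regrow the isolates beside known PNAG-dependent and independent strains, wash the wells, and confirm that there is plenty of biomass to lose. One set gets dispersin B at 20 µg/ml, 30°C, for 30 minutes. A second gets proteinase K at 100 µg/ml in 20 mM Tris with 100 mM NaCl, pH 7.5, at 37°C for two hours.

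I also want a third set in 10 mM metaperiodate in 50 mM acetate, pH 4.5, at 37°C for two hours. Even for S. epidermidis some labs find no resistance, so I must check whether it happens in my species.

After staining and subtracting blanks, I'll work out 100 × (1 − treated/control) against each matching buffer, and judge it by my replicates and reference strains. For production, I'll boil equal amounts of cells for five minutes in 0.5 M EDTA, treat the supernatants with proteinase K, and probe dots with anti-PNAG antibody.

If both enzymes work, I'll write "mixed", and if only dispersin B does, "PNAG-dependent". Either result in a blot-positive periodate survivor tells me periodate missed it. Protease alone earns "protein-dependent, PNAG-independent" with a negative blot, or "PNAG present, structural role not shown" with a positive one. Periodate removal with negative dispersin B and blot results would suggest another carbohydrate. Anything that resists everything stays unresolved.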